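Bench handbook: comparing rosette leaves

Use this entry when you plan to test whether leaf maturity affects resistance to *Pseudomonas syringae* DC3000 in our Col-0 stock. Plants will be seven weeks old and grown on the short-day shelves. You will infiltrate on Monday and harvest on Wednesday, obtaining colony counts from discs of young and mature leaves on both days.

1. Prepare wild type and the coronatine-deficient mutant separately, at OD600 0.0002 in 10 mM MgCl₂. Wild type can grow alike at both ages when the mutant grows more in young leaves.
2. Infiltrate still-dividing and full-sized, nonsenescent leaves beyond leaf ten on the same plants, to limit plant-to-plant variation.
3. Count at zero and 48 hours. Correct uneven delivery, which can mimic an age effect.
4. Calculate young minus mature mean log₁₀ CFU/cm² per strain, with confidence intervals, and test age × strain. Other labs' findings are mixed, so this checks the pattern here.

Why the strains can disagree is unsettled. Coronatine may suppress the stronger salicylic acid defenses of mature leaves. However, wild type still induces a salicylic acid reporter there, and the gap survives in npr1 mutants, so NPR1-dependent signaling cannot explain everything. Wild type might instead be nearing a growth ceiling at both ages.

The procedure is the same under either explanation, and it cannot distinguish them. Run both strains before declaring the ages similarly resistant, and retain both if the mutant's gap is clearly larger.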